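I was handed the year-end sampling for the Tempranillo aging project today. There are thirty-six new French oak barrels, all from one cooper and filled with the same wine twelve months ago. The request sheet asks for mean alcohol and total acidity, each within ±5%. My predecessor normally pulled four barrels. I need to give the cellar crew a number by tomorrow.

Would anything here demand dozens of barrels? That can happen with sulfite-bleaching anthocyanins in aged wine, where subtracting resistant color leaves a small, highly variable remainder. My sheet asks only for alcohol and acidity, so that problem does not apply. I expect coefficients of variation (CVs) below 2%. Even at 2%, four barrels give a 95% interval of t × CV/√n = 3.18 × 2/2, or about ±3%. I will pick four at random, assay them separately as usual, and report the means with intervals calculated from their actual spread.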